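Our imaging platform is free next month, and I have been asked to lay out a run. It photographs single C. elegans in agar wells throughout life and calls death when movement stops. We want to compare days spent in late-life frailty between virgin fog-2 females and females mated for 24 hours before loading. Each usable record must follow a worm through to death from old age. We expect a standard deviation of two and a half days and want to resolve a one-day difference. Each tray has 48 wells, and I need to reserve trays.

Above all, I should divide the number of complete records I need by about 0.40. Only 40–45% of either group may die of old age, whether a camera or a person is watching. Over half of spermless virgins can rupture through the vulva. A day of mating mostly prevents that, but leaves about half to die from larvae hatching inside once egg laying falters. Simply adding a spare tray for escapees would fall far short, and drying on the walls is a very minor loss even on ordinary plates.

Now I can work out the booking. At 80% power and two-sided 5% significance, I need 16 × (standard deviation / difference)² records, which is 16 × (2.5/1)² = 100 per group. Dividing by 0.40 gives 250 wells, or six trays per group. A conservative 0.33 gives 304 wells, or seven trays.

Some pairings won't take, so that needs its own allowance. Assuming 70% success, I'll set up about 360 to have 250 females with fertilized eggs to load.

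The software may call any motionless worm dead, whatever killed it. I'll define rupture beforehand as extrusion of the intestine through the vulva, inspect each animal when its death is called, and record the date and cause.

My retention figure is only a starting guess. It rests on sparse evidence from plates, labs don't all see the same thing, and wells could change it. I'll first run a tray of each group until no animal is left alive, so that late ruptures count, and adjust the booking.

For the report, I'll break down exclusions by group and cause, because equally sized remainders may be very differently selected. Frailty and lifespan estimates will apply only to worms that escaped rupture and hatching. Since censoring those worms may distort survival, I'll also compare the groups with both events included as deaths.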